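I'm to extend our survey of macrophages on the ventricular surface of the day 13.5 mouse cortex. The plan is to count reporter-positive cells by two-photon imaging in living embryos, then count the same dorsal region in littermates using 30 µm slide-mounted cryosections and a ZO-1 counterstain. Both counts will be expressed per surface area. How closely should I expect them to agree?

Only one of these counts comes after a string of solution changes, and the things counted have no tissue around them. An attachment can be perfectly adequate until its surroundings are replaced, after which I'd be measuring the survivors. I remember that cultured gut glands can fall off in magnesium-free buffer, probably through weakened adhesion, so that washing lowers the hormone signal.

My macrophages face a comparable risk, though I've no reason to blame magnesium. I expect the section count to be lower, with stray cells on the glass. I could easily misread that as overcounting by the two-photon microscope.

The fault would lie with the cryosections, which lose and displace these cells despite being mounted. I'll propose embedding the unopened brains in agarose and cutting 500 µm vibratome slices instead. Each slice gets another drop of agarose, set under a coverslip that I remove before immunostaining. Counting away from the cut faces, in closely stage-matched embryos, I should find density and position approaching the live values.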